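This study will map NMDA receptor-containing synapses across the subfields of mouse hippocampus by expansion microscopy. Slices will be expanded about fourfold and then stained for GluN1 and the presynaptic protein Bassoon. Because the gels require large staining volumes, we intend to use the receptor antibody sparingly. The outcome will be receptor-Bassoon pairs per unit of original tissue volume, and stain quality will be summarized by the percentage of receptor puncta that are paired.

The proposed quality score counts only puncta that were detected, so it can stay high while synapses go missing. In array tomography of mouse cortex, some validated glutamate receptor antibodies keep a similar paired percentage through a hundredfold dilution, yet detect about two to eight times fewer synapses. That pattern is not established for expanded hippocampus, so we will test for it before economizing.

Matched gels will receive the standard concentration, one-fifth of it, one twenty-fifth of it, or no GluN1 antibody. Bassoon staining, incubation volume, imaging depth and detection settings will be held constant. We will calculate both paired percentage and pair density, correcting volumes by the cube of each gel's linear expansion factor. Chance pairing will be estimated by moving the Bassoon channel a few micrometres in original tissue units.

A concentration will qualify only if it clearly outperforms the omission and shift controls. If the percentage varies by no more than about 15 points, a margin borrowed from arrays, we will map every subfield at the lowest qualifying concentration that retains pair density.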